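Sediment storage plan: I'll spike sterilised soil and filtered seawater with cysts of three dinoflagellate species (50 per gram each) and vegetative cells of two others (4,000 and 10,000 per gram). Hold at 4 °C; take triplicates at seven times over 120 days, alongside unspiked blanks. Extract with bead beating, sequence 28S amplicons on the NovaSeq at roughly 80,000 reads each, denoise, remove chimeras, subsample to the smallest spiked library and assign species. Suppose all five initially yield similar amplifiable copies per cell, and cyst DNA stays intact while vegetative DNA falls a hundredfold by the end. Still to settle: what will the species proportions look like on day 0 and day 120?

With similar amplifiable copies per cell, read shares should follow each species' share of the surviving template. On day 0 there are 14,150 cell equivalents per gram. By day 120, the vegetative species have fallen to 40 and 100, while the cysts still contribute 150, giving 290.

Insufficient depth could hide the rarest species, but each cyst species initially represents about 280 of 80,000 reads, with roughly 6% counting error. Even subsampling to 10,000 would leave about 35 reads each. Dropout would require libraries of around a thousand reads or fewer. Minor sequence variants might be missed, but they would barely affect species totals, and excluding blanks when setting the subsampling depth protects against an artificially low cutoff.

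On day 0, the expected proportions are therefore about 0.35% for each cyst species, 28.3% for the vegetative species added at 4,000 per gram, and 70.7% for the one added at 10,000. On day 120, they are about 17.2% for each cyst species, 13.8% and 34.5%, respectively. The combined cyst share rises from 1.1% to 51.7% without any increase in cyst DNA, and the more abundant vegetative species remains the largest single contributor.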